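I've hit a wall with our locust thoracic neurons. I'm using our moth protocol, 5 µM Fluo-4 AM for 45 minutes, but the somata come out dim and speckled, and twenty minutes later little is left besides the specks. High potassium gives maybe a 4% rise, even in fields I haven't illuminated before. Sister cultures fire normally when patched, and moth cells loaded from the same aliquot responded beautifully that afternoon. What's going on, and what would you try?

Your cells are most likely pumping the dye out and trapping the remainder in organelles, as cultured locust neurons can with several common AM indicators. The unilluminated fields, normal firing and good moth responses argue against bleaching, sick cultures and bad dye.

Switch to Cal-520 AM, at 8 µM in L15 with 10 mM HEPES (pH 7.3) for 90 minutes at 30 °C. It loads locust antennal lobe neurons well, but needs checking in thoracic cultures. Test potassium immediately and twenty minutes later, then finish with the ionophore calcimycin (5 µM) to confirm the dye still reports calcium.

If it fades, or you must use Fluo-4, compare sister dishes with and without 2.5 mM probenecid throughout, rechecking the pH. Load Fluo-4 for 20 to 30 minutes at room temperature with 0.02% Pluronic, then wash for 15 minutes. Loading it longer usually just adds specks. A sustained, diffuse signal with probenecid points to export. If they're dim from the outset, suspect poor ester cleavage and extend the rest. Your fallback is Fluo-4 salt through the patch pipette (50 to 100 µM).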